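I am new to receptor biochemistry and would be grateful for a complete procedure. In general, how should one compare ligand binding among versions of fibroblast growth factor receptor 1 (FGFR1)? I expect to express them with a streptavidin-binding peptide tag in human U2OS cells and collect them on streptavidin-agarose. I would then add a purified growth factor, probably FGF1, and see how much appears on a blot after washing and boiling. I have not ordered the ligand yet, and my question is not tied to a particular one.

Order both FGF1 and FGF2, and let a test on empty beads decide between them. Recombinant FGF1 binds strongly to streptavidin-agarose with no receptor present. Boiling releases this material along with receptor-bound ligand, which inflates binding and can make a non-binding variant look functional.

Incubate each ligand separately with empty resin at the dose and washes you plan to use. Blot the eluates next to known fractions of input and matching pull-downs with wild-type receptor. FGF1 is acceptable if empty resin keeps far less than receptor beads do. If only FGF1 sticks, take FGF2, and describe your results as FGF2 binding. If both stick, or you come to need FGF1 itself, experiment with blocking, washes or supports and repeat the test to see whether the change helped.

This FGF2 procedure works for tagged FGFR1 in U2OS lysate, though there could be room to improve it.

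1. Lyse the cells in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40, supplemented with 1 mM PMSF and a protease inhibitor cocktail. Sonicate briefly and clarify the lysate.
2. Bind the receptor to the resin for one hour at 4°C. Prepare beads with lysate lacking tagged receptor too, to reveal ligand binding to other captured material.
3. Wash with lysis buffer and then phosphate-buffered saline (PBS).
4. Give each sample 5 µg FGF2 for one hour at 4°C. Carry an equal volume of empty resin through this and all later steps.
5. Wash with lysis buffer containing 0.3% Nonidet P-40, followed by PBS.
6. Elute in Laemmli buffer and probe the blot for FGF2 and FGFR1.
7. For each variant, subtract the empty-resin FGF2 signal and divide the remainder by its FGFR1 signal.

A saturating dose can make weak and strong binders look alike, so repeat with progressively less ligand before claiming equal affinity. Base the comparison on the ligand that leaves empty beads far cleaner than receptor beads.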